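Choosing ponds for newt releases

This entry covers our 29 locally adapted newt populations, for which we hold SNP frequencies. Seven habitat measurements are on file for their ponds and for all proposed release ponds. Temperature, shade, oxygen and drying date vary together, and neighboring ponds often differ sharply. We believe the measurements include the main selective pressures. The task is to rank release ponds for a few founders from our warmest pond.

1. Standardize the habitat data and reuse that scaling for release ponds, so that differences share units.
2. Set K from a genetic principal component analysis to account for ancestry. Use every SNP passing quality and frequency checks, because outlier screening does not reliably help.
3. Run seven latent factor mixed models with K factors, each containing just one variable. This is the critical step. A combined model splits correlated effects erratically with so few ponds, and that noise generally hurts more than counting shared effects twice.
4. Place the seven coefficient vectors side by side in B, because the calculation needs their cross-products.
5. Score each pond by its geometric offset, dᵀBᵀBd/L, where d contains its differences from the source and L counts SNPs. Prefer low scores, which indicate less genetic mismatch but are not survival probabilities.
6. Compare the order against squared environmental distance and a joint fit of leading environmental principal components, omitting each population in turn. Separate fitting is unconfirmed in real releases, so flag ponds whose ranks move.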